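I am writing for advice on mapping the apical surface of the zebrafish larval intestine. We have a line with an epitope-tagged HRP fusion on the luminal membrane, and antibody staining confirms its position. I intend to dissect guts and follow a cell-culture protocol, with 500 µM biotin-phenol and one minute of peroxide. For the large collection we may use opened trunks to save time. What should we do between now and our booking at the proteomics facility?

Use the time to find conditions that keep the biotin at the luminal membrane. In tissue, your protocol can label basement membrane most strongly, far beyond the quoted radius of 20–300 nm. Surplus radicals are thought to exhaust local targets and diffuse onward. Omitting enzyme or substrate cannot reveal this, as either omission removes near and distant labelling alike.

1. Label a few guts and co-stain the epitope and biotin. Image from the lumen through the outer wall, and measure the gap between the peaks. If the lumen is dim, inspect the matrix before adding reagent or permeabilising.
2. Test 500, 50, 40, 20 and 10 µM substrate, always incubating for 30 minutes and reacting for one minute with 1 mM peroxide. This step matters most, and 50 µM may still be too much.
3. As an alternative, keep the concentration and try quenching at 15 seconds.
4. Score individual cells using R = (apical intensity − background) / (matrix intensity − background). Select conditions that combine high R, matching peaks and signal you can detect every time.
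5. Check any distant band by digesting labelled, fixed guts in 0.05% collagenase for 30 minutes. It should vanish if it is on matrix. Then turn up the laser to look for weak apical label.
6. Repeat the series on opened trunks if you will collect those, since bulkier preparations may need more substrate. Do likewise for a bait in another compartment.
7. Image samples made under the final conditions before sending anything to the facility.

Treat these amounts as starting points, because their support is a small amount of imaging in one fly tissue. The saturation explanation is inferred, and a gain in specificity has not been confirmed by mass spectrometry. Your own profiles will show what works in fish.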